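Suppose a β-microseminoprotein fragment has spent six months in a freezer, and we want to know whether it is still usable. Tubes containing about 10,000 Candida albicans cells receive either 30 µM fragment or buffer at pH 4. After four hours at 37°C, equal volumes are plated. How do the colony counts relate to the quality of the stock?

Let buffer yield N colonies. Peptide yields N × s, where s is the surviving fraction. Both degradation and bound calcium push s toward one, so this pair cannot distinguish ruined stock from inhibited stock.

Now premix the fragment with 30 µM EDTA to capture calcium. EDTA alone yields N × e. Assuming independent toxicity, the mixture yields N × e × r, where r is survival against freed peptide. Dividing cancels N and e, so recoverable killing is 100 × (1 − mixture count / EDTA count).

Calcium's role in storage loss is inferred, and recovery may be partial, so compare with fresh fragment.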